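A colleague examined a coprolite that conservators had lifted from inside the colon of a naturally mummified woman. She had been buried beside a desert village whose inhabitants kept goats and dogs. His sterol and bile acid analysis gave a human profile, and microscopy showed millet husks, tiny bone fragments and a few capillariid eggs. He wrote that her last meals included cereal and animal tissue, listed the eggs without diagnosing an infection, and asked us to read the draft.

His attribution is sound, and the draft can go ahead.

The producer becomes doubtful when a coprolite lies loose on a floor or in a midden at a site with dogs. Such a piece can carry human-looking lipids and still be rich in dog DNA, so it needs a host DNA check before its contents are credited to people. This specimen came from inside a woman's colon. Its position establishes who produced it, and the lipids simply agree. The village dogs and the bone fragments give no reason to spend material on sequencing for the host.

He should finish the ordinary work of identifying the husks and bone, measuring the eggs and reporting eggs per gram. The food remains can be described as hers, although they represent only her last few meals.

He was also right to stop short of a diagnosis. Capillariid eggs can be swallowed in animal liver and pass straight through the gut, so their presence does not show that she was infected.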